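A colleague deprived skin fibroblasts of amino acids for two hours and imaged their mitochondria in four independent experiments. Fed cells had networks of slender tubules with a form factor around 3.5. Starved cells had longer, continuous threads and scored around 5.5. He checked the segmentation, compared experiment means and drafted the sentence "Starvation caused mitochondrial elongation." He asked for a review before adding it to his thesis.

His sentence can stand. Form factor is calculated as perimeter²/(4π × area), so it increases as tubules of similar width grow longer or more branched. The continuous threads in his images agree with that interpretation.

An increase becomes ambiguous when the starting mitochondria are nearly circular and score close to 1. In such cells, a bud or constriction formed during division can lift the score even as the organelles get smaller. An independent measurement of size, preferably by electron microscopy, is then needed to settle the direction. His fed fibroblasts already had tubular networks scoring around 3.5. Fragmenting those networks would generally have lowered the value, so there is no reason to request that extra work.

He has also checked the outlines and used independent experiments as replicates. He should present the four pairs of means beside representative images and proceed. "Elongation" is the appropriate word, because longer mitochondria can result from either more fusion or less fission, and still images do not measure those rates.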